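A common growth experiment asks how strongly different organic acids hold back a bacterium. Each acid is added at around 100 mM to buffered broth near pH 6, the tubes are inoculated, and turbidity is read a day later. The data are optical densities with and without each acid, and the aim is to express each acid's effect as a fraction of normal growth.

Write blank-corrected turbidity with acid a and buffer concentration b as

Y(a,b) = Y₀ × A(a) × B(b) × J(a,b).

Here Y₀ is growth in plain broth, A and B are the separate effects, and J is their joint effect, which equals 1 whenever either ingredient is absent.

A buffer-only check measures B and says nothing about J. Dividing by the matching acid-free control gives

R(a,b) = Y(a,b)/Y(0,b) = A(a) × J(a,b).

At a single strong buffer concentration, A and J are therefore inseparable. Even when B is 1, J can be small enough to make a mildly stimulating acid look strongly inhibitory. Separating them requires varying b and including zero, which leads to this design.

1. Grow three independent cultures with every acid, and with none, at 0, 10 and 50 mM buffer, plus 100 mM if you might use it. Include uninoculated blanks.
2. Because pH also affects Y, adjust every finished medium, then measure it after sterilization and gas equilibration and after growth.
3. Calculate R at each level, and test the interaction in a model of turbidity against acid, buffer and acid × buffer.
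4. Because both ingredients supply ions, calculate I = ½Σcz² from molar concentrations c and charges z, counting counterions and titrant. Use base/acid = 10^(pH − pKa) for dissociation. Charge is squared, so equal sodium need not give equal I. Model I separately, since acid and buffer largely determine it.
5. Avoid a general salt top-up, which could alter inhibition too. Use separate NaCl controls matching each acid's I, and probe interactions by replacing buffer with NaCl at equal I.
6. Adopt the weakest buffer holding pH within 0.2–0.3 units if R agrees at adjacent levels. Otherwise, report each R with final pH, because drift may contribute.

The algebra does not predict J. Evidence is limited, ionic strength is only a candidate cause, and a new strain, broth or pH needs its own series.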